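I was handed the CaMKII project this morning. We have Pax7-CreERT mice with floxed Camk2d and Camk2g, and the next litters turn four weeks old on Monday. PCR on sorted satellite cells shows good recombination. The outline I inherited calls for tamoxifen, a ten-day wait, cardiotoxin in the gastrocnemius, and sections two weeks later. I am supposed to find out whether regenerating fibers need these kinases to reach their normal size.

Will the kinase actually be gone when repair begins? The PCR only tells me about DNA. CaMKII can last three months or more in quiescent satellite cells, and the existing fibers keep their genes, so this outline favors a false negative. Waiting longer is unreliable. I need a preliminary injury to dilute the protein through division and rebuild the fibers with knockout nuclei.

I'll give every genotype, including Cre-only controls, six daily tamoxifen doses, then weekly doses until week 8. Cardiotoxin follows, then eight weeks of repair. At week 16, I'll blot myoblasts from a separate cohort's injured muscles against controls. If a band remains, I'll look for unrecombined cells or fibroblasts. Only after confirming loss will I reinjure the same muscle, measuring fiber area across whole sections 14 days later.

I'll budget eight mice per group, since fibers may be only 10–15% smaller. I also need fiber sizes and Pax7 counts before reinjury to catch leftover deficits. Fibers will be mutant too, so I can't claim a stem-cell-specific defect. The persistence evidence is preliminary, which makes blotting freshly isolated cells at week 8 worthwhile.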